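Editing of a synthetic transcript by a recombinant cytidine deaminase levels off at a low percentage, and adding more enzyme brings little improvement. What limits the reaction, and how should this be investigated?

The likeliest limit is substrate accessibility. APOBEC-type enzymes need an unpaired cytidine in a favourable context, so if most molecules fold or anneal in a way that hides it, extra enzyme achieves little. Heat the RNA to 80 °C for two minutes without magnesium and snap cool it, or test a short substrate known to work. APOBEC1 prefers AU-rich surroundings and needs A1CF or RBM47 for efficient editing of the natural apoB site, whereas APOBEC3A favours hairpin loops.

Next comes inhibition by something added with the enzyme, usually storage salt or copurified RNA, which rises with every increase in dose. Purified rat APOBEC1 without a cofactor can need as little as 20 mM NaCl, and even then editing a quarter of the molecules overnight is respectable. This may not hold for your enzyme, so keep the storage buffer volume constant across the titration and compare roughly 20, 50, 75 and 150 mM total salt. An A260/A280 well above 0.6 suggests bound nucleic acid, which calls for nuclease treatment and a high-salt wash during purification.

The enzyme may also aggregate or die early. Fresh DTT, 0.1 mg/mL BSA, staged additions or a longer incubation at 30 °C can help. Run 37 °C alongside, since cooling can sharply slow rat APOBEC1.

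Finally, the ceiling may be in the measurement. Residual template DNA can dilute the edited signal, so run a no-RT control and repeat the DNase treatment if it amplifies. Sequencing known mixtures of edited and unedited RNA will show whether the readout is accurate.

To separate these, take samples at about 15 minutes, one hour, four hours and overnight, checking RNA integrity on a gel, then split the stalled reaction three ways. Add fresh enzyme to one portion, keeping the salt constant, and a distinguishable fresh substrate to another. Purify and refold the RNA from the third, then treat it again. Rescue by fresh enzyme indicates inactivation, while editing of only the fresh substrate indicates that the remaining RNA is inaccessible. Rescue only after purification points to folding or an inhibitor.

If nothing shifts the plateau, look at the other cytidines in the transcript. Good editing elsewhere means your site is intrinsically poor, and redesigning its flanks or changing deaminase is the practical solution.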